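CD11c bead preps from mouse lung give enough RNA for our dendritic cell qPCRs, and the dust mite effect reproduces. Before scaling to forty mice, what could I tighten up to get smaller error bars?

My best bet is cell composition. In mouse lung, CD11c beads collect alveolar macrophages as well as dendritic cells, and the macrophages often dominate. Dust mite then changes the mix by recruiting monocyte-derived cells, dendritic cells and some CD11c-positive eosinophils. That can add scatter, and it can also produce a reproducible effect without any change in expression within dendritic cells.

Before scaling, stain the bead fractions from three or four mice per group for viability, CD45, CD11c, MHCII, Siglec-F and CD64. For a quick look now, run Siglecf, Mertk and Zbtb46 on your existing cDNA. If your targets track those markers across mice, composition is probably contributing.

For the main study, I'd sort live CD45-positive, Siglec-F-negative, CD64-negative cells high in CD11c and MHCII, using the beads as pre-enrichment. About 5,000 to 10,000 cells straight into lysis buffer will cover a modest qPCR panel. Add XCR1 and CD11b to separate cDC1 from cDC2, since their ratio shifts too, and confirm your effect in a small pilot. Without a sorter, deplete Siglec-F-positive cells before the CD11c step and record each prep's purity, though monocyte-derived cells will remain. If you keep the current prep, report it as CD11c-enriched lung cells.

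Next, standardise the exposure. Use one dust mite lot, with the same operator, volume and depth of anaesthesia, and a fixed interval from last challenge to harvest. Match age and sex, and use several cages per group. Forty lungs are too many for one sitting, so process about eight a day with every group represented, time the digests identically, keep everything cold afterwards and include day in the analysis.

The qPCR is usually the smallest source of noise. Use equal input, reverse transcribe together, and normalise to two or three reference genes that you've checked are stable with dust mite. Analyse delta Ct values with the mouse as the replicate, and use the pilot's standard deviation to check whether you need all forty.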